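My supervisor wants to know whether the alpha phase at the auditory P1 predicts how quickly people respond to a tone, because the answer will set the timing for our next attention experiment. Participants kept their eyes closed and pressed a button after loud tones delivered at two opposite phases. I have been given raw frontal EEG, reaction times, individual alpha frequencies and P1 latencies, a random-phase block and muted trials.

My regression depends on the phases I feed it. A zero-phase alpha filter blends in roughly 200 ms of surrounding signal. Conditions that start half a cycle apart can then seem almost aligned by 60 ms, probably because the subsequent evoked response bleeds backward. Good onset phases wouldn't protect me. I could wrongly blame the targeting, or credit phase with an effect of response size.

For each trial, I'll take raw EEG that stops at P1 and compute its Fourier transform. I'll set negative frequencies to zero, double the positive ones, and multiply by the complex response of a causal band-pass from 0.75f to 1.25f, where f is that person's alpha frequency. After inversion, the last sample's angle is my phase. Then I'll regress reaction time on its sine and cosine within each person.

Leakage isn't a proven explanation, so I'll add the mean random-phase response to the muted trials and see whether zero-phase estimates converge there. Because causal filters lag, my conclusion will concern where the prestimulus rhythm was heading.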